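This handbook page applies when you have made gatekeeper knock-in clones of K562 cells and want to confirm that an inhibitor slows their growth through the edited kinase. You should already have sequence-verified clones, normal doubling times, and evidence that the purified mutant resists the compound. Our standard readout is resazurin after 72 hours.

1. Measure drug-free phosphorylation of a separate substrate by equal amounts of mutant and wild-type enzyme. Normal doubling can conceal half the activity being lost.
2. Screen related kinases against your compound. Hitting a backup that the clones now need can erase or reverse resistance.
3. Alongside your compound, plate a selective backup inhibitor and a backup-sparing target inhibitor that the mutant resists. These separate the opposing effects.
4. Calculate EC50(clone)/EC50(parent). Ratios below one only for compounds hitting the backup suggest compensation, leaving the target undecided.
5. Check that restoring full activity removes the hypersensitivity, because evidence for this mechanism is slim.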